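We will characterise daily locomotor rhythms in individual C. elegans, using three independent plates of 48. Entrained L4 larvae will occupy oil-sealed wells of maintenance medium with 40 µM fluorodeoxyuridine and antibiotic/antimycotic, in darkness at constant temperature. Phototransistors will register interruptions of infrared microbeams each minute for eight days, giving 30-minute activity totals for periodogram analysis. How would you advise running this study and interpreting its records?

I get 384 bins per worm across eight cycles, which is ample for detecting a daily rhythm, although periods within roughly three hours of each other will be hard to separate in one record.

Could the detector supply false counts? A millimetre-long worm crossing a microbeam should give a signal well above electronic noise. Even one stray count per bin against, say, tens of real ones would barely matter, and random counts produce no consistent daily peak. A false rhythm needs a periodic disturbance, which darkness and constant temperature make unlikely.

Could oxygen run out? Assuming about 50 µl, a well holds roughly 13 nmol, while a worm uses very roughly several to 15 nmol daily. Oil passes oxygen readily and diffusion across a few millimetres takes about an hour, so resupply should keep pace.

The larger effect is probably maturation and ageing, which could change activity severalfold, but mostly as an initial transient and a slow trend.

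I would run it as planned, with a few medium-only wells to confirm the noise floor and a temperature logger alongside. I would omit the first day, which includes the final moult, exclude dead worms and contaminated wells, and detrend over a window well beyond 24 hours. I would then search roughly 18–32 hours in each worm, using a threshold that allows for autocorrelated activity, and report the rhythmic fraction, periods and phases individually, since averaging can hide drifting rhythms. Sustained peaks near 24 hours would support endogenous, free-running locomotor rhythms.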